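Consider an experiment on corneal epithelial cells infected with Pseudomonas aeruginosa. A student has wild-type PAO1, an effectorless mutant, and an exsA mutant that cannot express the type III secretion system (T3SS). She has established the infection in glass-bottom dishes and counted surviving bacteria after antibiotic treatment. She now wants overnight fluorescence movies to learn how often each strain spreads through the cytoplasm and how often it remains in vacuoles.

Such movies are made by letting bacteria invade, killing those left outside, and following the survivors by GFP. Dead bacteria cling to cells and retain constitutive GFP, which makes it tempting to induce GFP with arabinose in all strains after the killing step. Yet inducing pBAD-GFP can reduce type III secretion and cytoplasmic spread. The exsA mutant remains vacuolar either way, so uniform labeling can make wild type resemble it.

The remedy is to match the label to the strain. Give wild type and the effectorless mutant a T3SS-promoter GFP reporter, which needs no inducer and consistently marks cytoplasmic bacteria. Reserve pBAD-GFP for the exsA mutant, which cannot activate that reporter.

Begin with a pilot, imaging wild type under each label and comparing the fraction of invaded cells with cytoplasmic spread. Also grow wild type with and without pBAD-GFP, each with and without arabinose. Trigger secretion with 2 mM EGTA and compare precipitated supernatant proteins on a gel, normalized to culture density. A common inducible label is acceptable only if secretion and spread both hold up. Brightness, viable counts and host death can all miss the problem.

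For the main experiment, infect at a multiplicity of 10. At 3 hours, change to medium containing 200 µg/mL amikacin and propidium iodide. At 3.5 to 3.75 hours, bring only the exsA dishes to 1% L-arabinose by diluting a 10% stock tenfold. Image hourly from 4 to 20 hours and score location in invaded cells that exclude propidium iodide. Never compare brightness between promoters.

The reporter misses T3SS-off bacteria and thus undercounts the vacuolar population. Its results describe T3SS-expressing bacteria, and the full distribution requires inside/outside antibody staining of parallel fixed dishes. Evidence for the arabinose effect is limited to one background and one construct, so let the pilot establish its size. Lowering the dose is not an established remedy.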